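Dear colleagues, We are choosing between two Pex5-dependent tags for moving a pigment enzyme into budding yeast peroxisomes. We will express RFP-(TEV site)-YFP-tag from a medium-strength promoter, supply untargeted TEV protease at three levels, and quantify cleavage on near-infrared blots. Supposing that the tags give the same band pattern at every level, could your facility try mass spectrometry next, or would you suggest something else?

We would suggest a different kind of measurement. You want to learn the order of two events from a final product, which works only if one event prevents the other. When a carrier takes in assembled complexes, it can deliver the modifying enzyme along with the cargo, and either order then yields the same product.

Pex5 carries folded proteins with whatever is bound to them. Your protease, despite lacking a tag, probably gets in on the reporter and cleaves it there. Mass spectrometry of a lysate would count the same fragments as the blot and likewise understate import. You could call the tags interchangeable when one delivers about ten times as much reporter ahead of the protease.

Import may fail to prevent cutting, but it does determine where the pieces stay. RFP separated from its tag in the cytosol remains there, whereas RFP separated after entry remains in the organelle. Send us live strains for confocal imaging, with equal reporter expression and protease levels covering roughly two orders of magnitude, plus none. We will confirm that YFP stays punctate, then compare tags at a shared level giving both diffuse and punctate RFP.

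From the YFP spots we will obtain B, peroxisomal over cytosolic mean RFP brightness after background subtraction, and estimate import before cleavage as Bv/(Bv + 1 − v). Taking the peroxisomal volume fraction v as 0.0085 makes the values approximate. Take forward the tag that scores higher.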